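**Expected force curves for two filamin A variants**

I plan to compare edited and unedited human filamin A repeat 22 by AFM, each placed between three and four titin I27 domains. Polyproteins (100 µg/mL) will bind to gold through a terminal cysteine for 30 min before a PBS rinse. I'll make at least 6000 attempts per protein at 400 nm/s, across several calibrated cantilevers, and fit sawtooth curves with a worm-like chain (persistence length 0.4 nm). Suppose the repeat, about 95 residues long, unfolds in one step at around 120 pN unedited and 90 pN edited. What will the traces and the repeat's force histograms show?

You should see sawtooth traces with one low filamin peak, usually first, followed by up to seven taller I27 peaks and a final detachment peak. All the domains in the stretched segment feel the same force, so the weakest tends to unfold first wherever it sits in the chain.

The possible difficulty is telling that peak from the titin peaks. Worm-like chain fits will give about 28 nm of added contour length for I27 and roughly 30 nm for a 95-residue repeat, too close to separate reliably event by event. If the unfolding forces were also similar, the filamin histograms could be contaminated with I27 events.

Here they are well separated. At 400 nm/s, I27 unfolds at about 200 pN, with a spread of roughly 25 to 30 pN. Your repeat lies 80 or 110 pN below that, around three or four times the spread. An occasional weak I27 event may be misassigned, but it would barely move either distribution, and both constructs carry the same I27 domains.

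Because the tip picks up molecules at random positions, many traces will be partial, and most attempts will give nothing usable. Keep those with at least five I27 peaks, since the stretched segment must then include the filamin repeat. A yield of very roughly 1 to 3% would give 60 to 180 such traces per protein.

The repeat's histograms should each show a single broad peak, near 120 pN for unedited and 90 pN for edited protein, probably with a tail towards low force. They will overlap, but each mean should have a standard error of only a few piconewtons. The I27 peaks should stay near 200 pN in both, providing an internal check across cantilevers.

The straightforward expectation therefore holds: an identifiable filamin peak with the same length increment in both variants, shifted about 30 pN lower by editing.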